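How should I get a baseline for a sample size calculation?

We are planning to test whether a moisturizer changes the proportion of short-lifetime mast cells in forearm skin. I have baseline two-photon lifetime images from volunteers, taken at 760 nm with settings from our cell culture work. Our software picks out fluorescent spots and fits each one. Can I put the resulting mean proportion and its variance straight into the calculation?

In living human dermis at 760 nm, short-lifetime mast cells are about 2.5 to 2.7 times brighter than long-lifetime ones, the reverse of the order in unsensitized cultures. Your spot finder may therefore be skipping long-lifetime cells and inflating the baseline. Recruiting more people will not remove that bias, so fix detection first.

1. Search around capillary loops, 80–120 µm down, for granular cells about 10 µm wide. Inspect gaps in the collagen second-harmonic image for faint, round cells the software ignored.
2. Fit two exponentials and compute τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Begin with groups below 800 ps and above 1,000 ps, then check your distribution. In allergic skin, the long group can average slightly below 1,000 ps.
3. Check morphology too. Elastin sits near 1,600 ps, and dendritic cells and some macrophages overlap with mast cells, so expect some misclassification.
4. Record pilot counts for both groups at matched depths. Use the safe power you will keep throughout, because signal scales with power squared.
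5. Set exposure to pilot time × required photons / pilot photons, using the dim group's binned counts, and lower the threshold to admit that group. This step matters most. Expect these cells to need nearly triple the exposure or binned area of the bright ones.
6. Reimage some fields for longer with an even lower threshold. If the long-lifetime share grows, adopt the more sensitive settings and check again.
7. Collect the baseline with the final settings, and use its mean and variance for your calculation.

The brightness ratio is unexplained and rests on limited evidence from one instrument. Rely on your own pilot, especially for darker skin, other body sites or other wavelengths. Also, describe your endpoint as a lifetime fraction, because these groups are not proven activation states in tissue.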